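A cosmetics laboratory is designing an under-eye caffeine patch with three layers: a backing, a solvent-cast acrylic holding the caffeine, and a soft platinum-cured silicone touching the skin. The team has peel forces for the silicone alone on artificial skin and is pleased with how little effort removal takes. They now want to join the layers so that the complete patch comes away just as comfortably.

Peeling separates a stack wherever it is weakest. Clean removal therefore requires the silicone to hold the acrylic more strongly than the skin. Precured gel probably meets both as surfaces to release from, whereas liquid can wet and anchor. It follows that the silicone should cure on the acrylic. It must also cure fully, so dry the matrix below 1% solvent and apply 15–20 mg/cm² of 1:1 mix, since 10 is borderline. Heat at 80 °C for 20 minutes. Evidence across materials is limited, so confirm clean peeling, caffeine content and release.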